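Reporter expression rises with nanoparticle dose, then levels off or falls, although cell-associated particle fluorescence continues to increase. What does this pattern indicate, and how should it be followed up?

This pattern usually means that something after uptake has become limiting. A plateau suggests saturated endosomal escape or translation, whereas a fall suggests toxicity or innate RNA sensing that suppresses translation. Particle fluorescence can keep rising because it includes surface-bound and endosome-trapped material.

First check the readout. Percent positive has a ceiling, so examine median reporter intensity in live singlets, confirm that signals are on scale, and check compensation with particles lacking the reporter. Back-gate particle-positive, reporter-negative cells onto scatter too. Lipid nanoparticles can produce damaged cells with low forward scatter that carry particles but barely express, and a fixable viability dye may miss some. If that population appears, check it unfixed with propidium iodide and Annexin V, and report it separately at each dose.

Then repeat a twofold dose series spanning the peak, reading at about 6 and 24 hours with viability and absolute cell counts. Include empty particles at matched lipid doses and the same RNA delivered by electroporation or another reagent. If empty particles cause cell damage or loss, or suppress expression when added to a low reporter dose, suspect the carrier, and lower the lipid-to-RNA ratio or wash after four to six hours. If expression falls by both routes and IFIT1 or interferon beta rises, use dsRNA-depleted, N1-methylpseudouridine mRNA. If cells stay healthy by scatter and staining and the alternative route gives much higher expression, escape is the likely limit, so try another ionizable or helper lipid. A similar ceiling by both routes suggests limited translation capacity.

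For routine work, use the lowest dose giving near-maximal expression with good recovery. Compare formulations on the rising part of the curve, since the plateau hides potency differences.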